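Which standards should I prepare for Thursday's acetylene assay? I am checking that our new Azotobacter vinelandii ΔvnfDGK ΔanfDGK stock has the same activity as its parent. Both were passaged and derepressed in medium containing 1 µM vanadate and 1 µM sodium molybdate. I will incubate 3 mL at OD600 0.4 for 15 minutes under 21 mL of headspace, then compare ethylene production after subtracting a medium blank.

Calibrate both strains for ordinary molybdenum nitrogenase activity, about 14 nmol ethylene/min/mL at OD600 1. Multiplying 25 × rate × OD600 × culture mL × minutes and dividing by headspace mL gives about 300 ppm for your vials. Standards from 30 to 600 ppm should cover that.

This genotype needs special interpretation when cells are rigorously depleted of Mo and given vanadate. There it can retain parent-level activity and release ethane, plausibly because accumulated NifDK takes up FeV-co. Your medium contains 1 µM molybdate, so NifDK receives its normal cofactor and the parent's alternative systems are repressed. Your planned comparison is appropriate.

Run independent cultures of each strain, and give the medium blanks the same acetylene dose. Inject about 50 µL, check that the first samples fall within the curve, and subtract the blank. Convert to nmol ethylene, then divide by time, culture volume and OD600.

Expect similar rates and no detectable ethane above background. You can read that agreement as normal Mo nitrogenase activity in the new stock.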